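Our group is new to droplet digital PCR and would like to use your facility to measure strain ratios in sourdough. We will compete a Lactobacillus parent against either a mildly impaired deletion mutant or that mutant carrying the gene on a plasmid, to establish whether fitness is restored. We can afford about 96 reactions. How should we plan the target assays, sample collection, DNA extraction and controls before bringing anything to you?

1. Design one duplex probe assay targeting the deletion junction and a parent-specific chromosomal boundary absent from the plasmid. A target inside the gene would also count plasmid copies.

2. Compete each mutant 1:1 against the parent, with empty vector in the parent and uncomplemented mutant. Sample six doughs per pairing at mixing and after one early and one much later refreshment, freezing immediately. Judge rescue at the later one, provided the uncomplemented mutant still trails, since small differences accumulate and plasmid rescue might lag, though that is uncertain in sourdough.

3. Extract about 200 mg by bead beating with an inhibitor-removing food kit. Check plasmid retention by plating fresh dough, since loss mimics failed rescue.

4. Budget 36 reactions for samples, 24 for a pilot and 36 for controls and repeats. Include pure strains, known mixtures, uninoculated dough, extraction blanks and water.

Please send us your assay designs before ordering, then bring pilot DNA so we can set dilutions and annealing temperature.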